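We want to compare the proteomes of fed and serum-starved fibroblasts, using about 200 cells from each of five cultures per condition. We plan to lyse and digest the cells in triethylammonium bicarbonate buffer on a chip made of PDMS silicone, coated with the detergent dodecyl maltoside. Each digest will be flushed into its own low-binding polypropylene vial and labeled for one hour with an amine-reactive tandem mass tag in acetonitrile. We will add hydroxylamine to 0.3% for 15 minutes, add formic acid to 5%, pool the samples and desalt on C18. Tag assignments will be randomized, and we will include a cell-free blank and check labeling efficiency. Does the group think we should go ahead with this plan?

Two hundred fibroblasts contain a few tens of nanograms of protein, so adsorption to surfaces could erase real differences. PDMS is hydrophobic, but the dodecyl maltoside coating reduces protein binding, and the digests then move into low-binding vials. Pooling ten samples gives a few hundred nanograms before losses, which is enough for a sensitive nanoflow mass spectrometry run, though coverage will favor more abundant proteins.

Uneven labeling could imitate a change in abundance. However, triethylammonium is a tertiary amine salt and dodecyl maltoside has no amine, so neither competes appreciably for the tag. PDMS can absorb small organic molecules and release oligomers into solvents, but the tag and acetonitrile are introduced only in polypropylene, after the digest has left the chip. The planned efficiency check would reveal incomplete reaction.

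Cross-labeling after pooling could blur the two conditions if active reagent remained. Hydroxylamine at 0.3% is roughly 90 mM, ample to consume the remaining reagent at ordinary tag concentrations within 15 minutes. It acts while the solution is still mildly basic, and both quenching and acidification precede pooling. Formic acid then prepares the peptides for C18 binding, with the usual reduction of acetonitrile content being part of routine desalting. Any detergent retained is nonionic and elutes late, after most peptides.

Background or channel effects could also resemble a starvation response. Residual serum proteins would favor the fed samples, but the major ones are readily recognized as bovine, and the blank will show contamination from reagents and handling. Randomized tags prevent channel bias from systematically following treatment. Co-isolation of peptides tends to shrink ratios rather than create them, and five cultures per condition allow consistent changes to be judged against biological variation.

None of these concerns amounts to a flaw in the design. The reagents are compatible, the steps are in the right order, and the group can be reasonably confident in going ahead as planned.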